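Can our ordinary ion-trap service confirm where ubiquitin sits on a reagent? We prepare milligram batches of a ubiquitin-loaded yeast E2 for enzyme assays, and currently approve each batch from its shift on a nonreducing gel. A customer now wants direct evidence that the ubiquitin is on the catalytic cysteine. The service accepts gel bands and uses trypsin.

Very likely, yes. A gel shift cannot locate ubiquitin, but with abundant material, enough cysteine-linked diglycine can outlast boiling and in-gel digestion to do so. Tell the service to omit thiol reductants and iodoacetamide and to search for +114.0429 Da on cysteine, serine, threonine and lysine.

Support across different enzymes is limited, so also submit the charged active-site serine mutant and an uncharged control. Heat and long alkaline incubations can still cause losses. If the signal is missing, try room-temperature SDS and a short pH 5 digest before rejecting the batch.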